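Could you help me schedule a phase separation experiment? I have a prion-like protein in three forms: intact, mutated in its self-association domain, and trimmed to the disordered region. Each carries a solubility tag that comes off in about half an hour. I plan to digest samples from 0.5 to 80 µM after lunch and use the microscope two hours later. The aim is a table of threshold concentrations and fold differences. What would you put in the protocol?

Move the microscope booking to the next morning, and score all three forms together after at least 12 hours. Your two weaker constructs could be completely cleaved yet show nothing for 10 to 12 hours, including in wells that will eventually contain droplets. Clear wells at two hours would justify neither "greater than 80 µM" nor a minimum fold difference.

Beforehand, concentrate the weaker proteins with their tags on, and take their series to 300 µM or beyond if you can. Seal each chamber as soon as the protease is in, so that it cannot dry overnight, and keep the temperature steady. Run parallel aliquots on a gel to verify digestion.

After the morning session, return at about 24 hours. The 12-hour guideline rests on limited evidence, so extend the incubation if more dilute wells have turned positive. Make sure you are counting round droplets and excluding fibrils or clumps.

In your table, list the highest clear and lowest positive concentrations as apparent threshold brackets, with the time, temperature and buffer.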